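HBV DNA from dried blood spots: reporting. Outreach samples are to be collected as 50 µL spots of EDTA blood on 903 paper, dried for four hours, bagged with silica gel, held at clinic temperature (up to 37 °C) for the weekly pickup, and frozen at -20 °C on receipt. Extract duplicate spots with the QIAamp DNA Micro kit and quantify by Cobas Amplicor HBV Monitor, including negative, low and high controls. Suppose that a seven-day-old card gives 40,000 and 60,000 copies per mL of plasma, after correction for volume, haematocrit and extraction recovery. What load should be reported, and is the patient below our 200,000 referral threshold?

The duplicates average 50,000 copies per mL, or about 4.7 log10, which is a quarter of the referral threshold. They differ by 0.18 log10, which is ordinary scatter for separately extracted spots, and both are well below the limit.

The week spent unfrozen deserves a moment's thought, because any DNA lost on the card would lower the result, and the correction for extraction recovery would not necessarily cover it. For a true load of 200,000 to read as 50,000, however, three quarters of the amplifiable DNA would have to disappear in seven days. DNA breakdown by nucleases and hydrolysis needs water, and these spots are dried and then sealed with silica gel. The EDTA also binds the metal ions that most nucleases require. In addition, the PCR target is short, so occasional strand breaks leave most copies countable. Any loss over a week at 37 °C should be comparable to or smaller than the assay's own scatter, and far short of fourfold.

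Provided that the run controls pass, report HBV DNA as approximately 50,000 copies per mL of plasma (4.7 log10), estimated from dried blood spots. The patient is below the 200,000 referral threshold, and the weekly pickup can stay as planned.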